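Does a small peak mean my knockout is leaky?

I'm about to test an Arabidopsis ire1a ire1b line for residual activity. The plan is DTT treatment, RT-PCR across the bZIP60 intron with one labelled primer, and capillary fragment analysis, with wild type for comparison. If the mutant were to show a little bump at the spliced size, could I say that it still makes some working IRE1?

This assay produces a faint spliced-size peak without any splicing, and both genomic DNA and IRE1 double mutants give it. A bump alone therefore says nothing about leakiness. Put fresh genomic DNA replicates through the same PCR and capillary run, using as much unspliced template as your cDNA supplies. Include a no-template well, and clean up and redo the PCR if it shows the peak. Claim residual splicing only if your line rises clearly above the genomic replicates, say by three standard deviations over their mean. If it doesn't, report no splicing detected above background.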